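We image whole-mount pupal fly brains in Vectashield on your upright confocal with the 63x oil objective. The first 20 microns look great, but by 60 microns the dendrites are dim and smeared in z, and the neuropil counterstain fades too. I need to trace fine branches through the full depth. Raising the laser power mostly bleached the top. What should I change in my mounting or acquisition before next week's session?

My best bet is spherical aberration from the mismatch between Vectashield (index about 1.45) and oil (1.52). I'd switch to DPX.

1. After staining, postfix in 4% paraformaldehyde and stick the brains to a polylysine-coated #1.5 coverslip.
2. Dehydrate through 30, 50, 75, 95 and three changes of 100% ethanol, 10 minutes each, then xylene three times for 5 minutes.
3. Mount with spacers and cure for two days. Expect shrinkage, and immunostain GFP because its fluorescence won't survive.
4. Image at 1 Airy unit with 0.3 micron steps, ramping up from low power with depth.

First, flip a brain mounted between two coverslips. If the dim side brightens, it's optics. If the core stays dim, extend antibody incubations to three days each. To keep Vectashield, borrow a glycerol objective with a correction collar.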